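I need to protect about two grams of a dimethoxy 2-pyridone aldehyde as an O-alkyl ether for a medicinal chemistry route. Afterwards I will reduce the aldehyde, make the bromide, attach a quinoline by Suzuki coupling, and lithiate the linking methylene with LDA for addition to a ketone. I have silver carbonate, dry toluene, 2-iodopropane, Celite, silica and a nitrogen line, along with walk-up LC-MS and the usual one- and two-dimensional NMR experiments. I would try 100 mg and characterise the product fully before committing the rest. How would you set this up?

Silver carbonate and 2-iodopropane in toluene are a good match for this substrate. N-alkylation is the obvious risk, but the silver salt, nonpolar solvent and secondary halide all favour oxygen, and I would be surprised if the ether were not the major product. Some iodide may be lost as propene, which an excess covers. Silver carbonate can act as an oxidant, but an electron-rich aromatic aldehyde should survive under dry conditions.

Isopropyl also looks sound for the later steps. It should tolerate borohydride and Suzuki conditions, and unlike benzyl or allyl it offers LDA no activated ether C–H to compete with your doubly benzylic methylene. Hot HBr or a strong Lewis acid could cleave it, but such an activated alcohol should convert to the bromide under mild conditions. That acid sensitivity should eventually help you remove it in preference to the methyl ethers.

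LC-MS alone will not distinguish the isomers, but your planned NMR will. Expect the O-isopropyl methine carbon near 68–70 ppm, against roughly 46–55 ppm on nitrogen. Its proton should show an HMBC correlation to one ring carbon, whereas the N-isomer can correlate to both carbons flanking nitrogen.

Stir the 100 mg with about 1.5 equivalents of silver carbonate and 3 equivalents of 2-iodopropane in 3–5 mL of dry toluene, under nitrogen and shielded from light. Heat at about 80 °C under a condenser and follow by LC-MS, probably overnight. Cool, filter through Celite, rinse with ethyl acetate and purify on silica. Once the spectra confirm the ether, run the remainder the same way.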